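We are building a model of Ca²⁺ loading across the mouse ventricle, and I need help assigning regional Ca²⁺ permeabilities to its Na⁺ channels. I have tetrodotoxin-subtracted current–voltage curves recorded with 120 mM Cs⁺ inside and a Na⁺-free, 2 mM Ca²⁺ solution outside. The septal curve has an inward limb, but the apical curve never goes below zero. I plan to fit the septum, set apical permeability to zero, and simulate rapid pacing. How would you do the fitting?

With 120 mM Cs⁺ inside, those curves include outward Cs⁺ flow through the Na⁺ channels. Tetrodotoxin blocks it together with Ca²⁺ influx, so subtraction retains both. Your fit would understate septal permeability and give zero to an apex whose influx can be entirely concealed. The simulation would inherit both errors.

Obtain new inputs first. Have both regions recorded in one bath free of permeant monovalent cations, replacing pipette Cs⁺ with impermeant N-methyl-D-glucamine (150 mM, plus 4 mM Mg-ATP and 5 mM EGTA, pH 7.3 with HCl). Request steps covering −90 to −25 mV from −100 mV, with and without at least 10 µM tetrodotoxin. Convert the differences to pA/pF, and investigate any outward traces for drift or poor dialysis.

Then fit each region's permeability to its whole curve, trying shared gating first. Expect a smaller but nonzero apical value. That expectation rests on sparse room-temperature data, so vary it in your pacing simulations. Until new recordings arrive, treat apical permeability as unknown.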